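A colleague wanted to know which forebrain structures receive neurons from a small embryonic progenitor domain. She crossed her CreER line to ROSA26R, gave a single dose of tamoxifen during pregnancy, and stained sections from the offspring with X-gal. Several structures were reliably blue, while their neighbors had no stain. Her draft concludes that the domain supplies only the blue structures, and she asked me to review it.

Most people would start as she did, by equating the stain with the lineage. But a neuron turns blue only if its ancestor recombined and it still expresses the reporter, so the word "only" is unsupported.

She should examine recombination first, since ROSA26R labels most adult forebrain neurons given a suitable driver. That means confirming Cre activity before the relevant neurons are born, removing any neomycin cassette from the driver, and comparing tamoxifen pulses on successive days.

The reporter comes next. Labs disagree about its completeness, and it seems to miss some neurons in Fgf8-CreER and Fgf17-CreER lineages, even at E18.5. That evidence is qualitative and unexplained, so she needs to test her own line. She should cross it separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ and compare reporters at matched age, dosing and section levels, keeping ROSA26R for the progenitors that Tau misses. Label unique to Tau would suggest a false negative.

Until then, her draft should say that no contribution was detected in the neighboring structures with this driver, timing and reporter.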